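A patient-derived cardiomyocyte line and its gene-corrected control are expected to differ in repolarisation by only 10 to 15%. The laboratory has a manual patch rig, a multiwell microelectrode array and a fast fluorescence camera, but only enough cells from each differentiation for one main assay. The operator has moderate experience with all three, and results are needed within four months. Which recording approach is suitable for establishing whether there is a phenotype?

I would use the camera, with a voltage dye on paced monolayers. It measures action potential duration directly, averages thousands of cells per well and controls beat rate, which could otherwise mimic or hide a 10 to 15% difference. Manual patch is too slow and variable between cells for this deadline.

Plate about 50,000 cells per well in 96-well plates at around day 30, and allow a week for recovery. Load FluoVolt or BeRST 1 and record for 10 to 20 seconds at 36 to 37 °C and 250 to 500 frames per second, keeping illumination low. Pace at 1 Hz, or the slowest rate that captures both lines, since faster rates can lose the wells with the longest action potentials. Make APD80 the primary endpoint. Record each well unpaced first and compare those APDs at similar cycle lengths as a planned secondary endpoint, because pacing may hide a difference that depends on diastolic voltage, as with some hERG variants.

Aim for five or six paired differentiations, with eight to twelve wells per line on shared plates. Analyse blind, treating the differentiation as the replicate. Start batches a week or two apart so that a failure leaves time to recover. In the first run, check that a low dose of E-4031, around 10 to 30 nM, gives detectable prolongation.

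The array is the better choice if you cannot pace and heat on the microscope, or want to follow the same wells for weeks, provided the repolarisation wave is clear and beat rates are matched. Save patching for the mechanism once you have a phenotype.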